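A hasty reader of a fish survey would take fewer sightings far from the survey line to mean that schools were being missed. But spotters may simply lump distant schools into one sighting, so correcting for the supposed misses inflates the stock.

Similar haste turns a sequenced "cell" carrying markers of two lineages into a new cell type, when it is often probably two attached neighbours whose RNA was read together. In each case, one record covers several individuals.

**Exercise**

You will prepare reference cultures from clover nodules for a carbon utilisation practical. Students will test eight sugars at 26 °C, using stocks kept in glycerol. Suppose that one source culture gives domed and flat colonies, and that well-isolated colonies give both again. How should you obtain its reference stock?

**Solution**

The colony is your single record, and its two forms resemble the mixed markers. It might descend from two organisms, whose combined appetites would suggest one unusually versatile strain. Such partnerships, probably clumps, occur in soybean isolates, though in clover this is only a suspicion. Unlike lumped sightings, they cannot be undone by reanalysis.

Do not accept recurrence as evidence of dimorphism. Disperse a colony in buffer containing sodium deoxycholate, with five minutes on the vortexer at maximum. From a dilute series with a no-detergent control, select a concentration that leaves both types alive. Spread dilutions, allow at least a week, and replate several colonies of each form. Freeze lines that breed true and fingerprint reproducibly, stocking genetically different ones separately.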